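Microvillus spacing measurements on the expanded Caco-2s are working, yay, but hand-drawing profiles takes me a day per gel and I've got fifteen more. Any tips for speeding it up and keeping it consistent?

I'd stop drawing profiles and have a Fiji macro find microvillus centres, then calculate spacing from their coordinates.

1. Choose patches where the microvilli are seen end on, using a fixed patch size and height above the cell surface. Take one plane or a thin projection, since leaning microvilli smear in thick ones.
2. Record a macro that subtracts background, blurs lightly and runs Find Maxima. If your stain gives rings, blur until each has one central peak.
3. Export the coordinates and calculate nearest-neighbour distances in Python or R, dividing by each gel's own expansion factor. Let points near the edge serve as neighbours, but don't score them. A brush border may not expand exactly as the gel does, so check against EM before quoting these as native spacings.
4. Validate on two gels you've already measured. Nearest-neighbour distances tend to run smaller than profile spacings, so reanalyse the earlier gels rather than mixing methods.
5. Freeze the settings, batch the rest with filenames blinded, and save an overlay of the detections for a quick check of every patch.

If you only have side views, draw one wide segmented line across each brush border and let a script find all the peaks, saving the lines in the ROI Manager.

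Around ten cells per gel is a sensible start. Summarise by cell and then by independent culture, since more cultures help far more than extra microvilli.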